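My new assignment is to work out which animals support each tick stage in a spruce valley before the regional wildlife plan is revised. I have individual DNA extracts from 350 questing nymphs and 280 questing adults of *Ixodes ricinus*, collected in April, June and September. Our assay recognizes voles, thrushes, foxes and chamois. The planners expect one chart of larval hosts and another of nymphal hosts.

The second chart is the difficulty. I could fill it from the adults, but larval host DNA can last through two molts and be detected about as often as the nymphal meal. Assays also miss meals, so a lone host may be the older one. That chart would exaggerate the role of larval hosts in feeding nymphs.

1. I will test every extract in triplicate with negative controls, because an aliquot can miss scarce template.
2. I will estimate larval hosts from questing nymphs, which have had one meal.
3. I will report every adult detection as "larval or nymphal meal, stage unresolved." Neither brightness nor expected host preference will decide the stage.
4. I will accept two hosts in an adult if controls are clean and cross-hybridization is excluded. More than two, or more than one in a nymph, will prompt a search for contamination or interrupted feeding.
5. Within each stage, I will count each host once per tick and divide its detections by all host detections. These are shares of detected meals. I will not adjust for blood DNA content, since richer blood need not be detected better.
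6. I will compare detection rates and shares across dates, remembering that uneven fading after molting can mimic changed feeding.
7. I will test claims about nymphal hosts with (A − fL)/(1 − f), where A is the host's adult share, L its share in questing nymphs, and f the larval fraction of adult detections. This assumes comparable cohorts and detectability. I will vary f widely, drop values giving negative shares, and keep only conclusions that always hold.
8. I will request nymphs collected from animals before drawing the second chart.

Carryover estimates rest on little laboratory evidence and are not field correction factors. Findings elsewhere are mixed, so I will check ours using adults given a different blood at each immature stage.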